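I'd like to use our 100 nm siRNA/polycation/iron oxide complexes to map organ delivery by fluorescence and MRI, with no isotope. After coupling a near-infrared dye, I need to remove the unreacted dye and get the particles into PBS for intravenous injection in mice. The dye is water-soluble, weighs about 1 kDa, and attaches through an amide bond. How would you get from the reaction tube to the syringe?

People usually worry about the dye falling off during cleanup, but an amide bond will comfortably survive a buffer exchange.

The particles themselves are held together by something more easily disturbed, namely attraction between opposite charges. Any separation exposes such material to unfamiliar surfaces and salts, so it may come out chemically cleaner and physically coarser.

A PD-10 column is the natural choice for removing a small dye, yet eluting these complexes in PBS can produce aggregates of around a micron. The cause is probably resin contact combined with weak repulsion in that buffer. Aggregates can become wedged in lung capillaries, where their fluorescence would look like successful delivery. Your dye could alter the tendency, so measure size after coupling and after each later step.

Use the column, and follow it with a filter. Equilibrate with about 25 mL PBS, collect fractions of about 0.2 mL, and pool roughly 1 mL from the early particle peak. Provided that the main population remains near 100 nm, pass this through a sterile 0.22 µm PVDF membrane. Recovery is normally about 80%, which you should confirm for the dyed version. Require a single population with a polydispersity index below about 0.3. Finally, read the filtrate against a calibration curve of the same particles, because it may be twentyfold weaker than your stock. Calculate the injection from that reading, and check that a permitted volume carries enough iron for MRI.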